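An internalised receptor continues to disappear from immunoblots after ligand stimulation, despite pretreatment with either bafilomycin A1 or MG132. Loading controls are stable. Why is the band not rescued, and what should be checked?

The likeliest explanation is that degradation is incompletely blocked, either because an inhibitor is underperforming or because the receptor can use both routes. Repeat with 100 nM bafilomycin, 10 µM MG132 and both together, added an hour before ligand and maintained throughout. Confirm that LC3-II and polyubiquitinated proteins accumulate, respectively. Include leupeptin plus E-64d to inhibit lysosomal proteases directly.

Next is cleavage that removes the epitope. A single cut can eliminate the full-length band, and neither drug prevents metalloprotease shedding, which can occur alongside internalisation. Probe the whole membrane with antibodies against both extracellular and cytoplasmic domains, and blot concentrated medium. A released ectodomain or a short cell-associated fragment would justify trying 10 µM marimastat. If only the tail epitope disappears, consider cytosolic cleavage or masking by phosphorylation, which lambda phosphatase treatment should reverse.

The receptor may also still be present but missed. Ubiquitination can spread it into a faint high molecular weight smear, particularly when degradation is blocked, and activated receptors can enter a detergent-insoluble pool that is discarded with the pellet. Soluble loading controls reveal neither. Lyse directly in 2% SDS and compare with your usual supernatant and pellet. For a multipass receptor, heat at 37°C for 30 minutes, since boiling can aggregate it. Treating immunoprecipitated receptor with USP2 should collapse a ubiquitin smear.

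If the loss takes many hours, reduced synthesis could contribute, so measure the mRNA and compare cycloheximide chases with and without ligand.

I would start with one time course at 0, 30, 120 and 240 minutes, using combined inhibitors, direct SDS lysis and both antibodies, with inhibitor-only controls. Recovery with SDS alone indicates an extraction problem, disagreement between antibodies indicates cleavage or masking, and recovery only with both drugs suggests overlapping routes. If the receptor is still missing, check the extracellular vesicle fraction, because bafilomycin can increase exosome release.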